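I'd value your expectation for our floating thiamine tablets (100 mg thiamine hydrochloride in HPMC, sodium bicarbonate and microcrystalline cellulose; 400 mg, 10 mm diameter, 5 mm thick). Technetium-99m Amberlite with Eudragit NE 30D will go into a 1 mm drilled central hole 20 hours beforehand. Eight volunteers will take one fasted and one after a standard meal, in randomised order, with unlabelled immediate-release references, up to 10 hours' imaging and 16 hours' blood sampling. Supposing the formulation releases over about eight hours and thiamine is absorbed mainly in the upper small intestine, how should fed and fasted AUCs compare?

The comparison turns on how much thiamine is released upstream of its absorption site. Your tablet occupies about 0.39 mL, giving a density near 1.02 g/mL, so a little swelling and gas should float it. Fasted, housekeeping contractions will still probably clear it within roughly one to two hours, and most of the eight-hour release will occur beyond the upper small intestine. Fed, it should stay for roughly four to six hours, or longer with further meals, supplying that region steadily.

I considered whether labelling changes the tablet, since faster release would shrink the fed advantage even with both arms drilled identically. However, the hole removes at most 1% of the volume, is plugged, and should be covered by swelling HPMC. It would have to cause substantial dose dumping to erase the difference, which is unlikely.

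The meal also supplies thiamine to only one arm. Roughly 0.5 mg is less trivial than it looks beside 100 mg, because small doses are absorbed much more efficiently. Still, the tablet should deliver at least several milligrams, so the meal would modestly inflate the difference rather than explain it. Subtracting predose concentrations removes the endogenous background, though not this small dietary contribution.

Finally, food may also affect your immediate-release reference, since slower emptying can help saturable uptake. That matters for relative bioavailability, where the reference should match the feeding state, but it doesn't enter the direct comparison of the floating tablet's two AUCs.

I would expect a clearly higher baseline-corrected AUC fed than fasted, as a rough estimate 1.5 to 2 times, with a later peak and a more sustained profile. The volunteers whose images show the greatest gain in gastric residence should generally show the greatest gain in AUC.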